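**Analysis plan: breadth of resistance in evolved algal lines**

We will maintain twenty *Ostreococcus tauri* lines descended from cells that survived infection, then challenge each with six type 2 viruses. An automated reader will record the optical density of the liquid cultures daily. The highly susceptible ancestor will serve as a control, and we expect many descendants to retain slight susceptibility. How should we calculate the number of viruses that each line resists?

Counting the viruses that fail to lower optical density is the usual calculation, but it can overstate resistance. Weakly susceptible lines of this alga can be cleared in soft agarose while showing no lysis in liquid, where up to about half of their plate positives can be missed. The reason is unknown, and agreement between formats in the ancestor would not exclude it.

We will therefore collect two scores per pair, using shared starters, lysates, light and temperature. The liquid score will come from complete 15-day curves of triplicate cultures, started at 10^6 cells and 10^7 virus particles per ml and compared with uninfected controls. The plate score will come from duplicate 3 µl spots on cells embedded in 0.15% agarose, read at 7 days.

Discordant pairs will be repeated both ways with tenfold dilutions and virus-free filtrate. Discrete plaques will indicate propagation, while clearing limited to concentrated spots will leave infection unconfirmed.

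For each line, we will report two separate counts of viruses causing no detected lysis, each with its format and dose.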